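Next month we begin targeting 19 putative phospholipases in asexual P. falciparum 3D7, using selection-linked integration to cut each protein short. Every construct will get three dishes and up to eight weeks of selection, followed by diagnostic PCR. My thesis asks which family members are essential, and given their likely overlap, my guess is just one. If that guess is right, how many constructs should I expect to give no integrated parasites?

Budget for about four failures, and reserve time to test them by conditional knockout. In this family and strain, very roughly one dispensable gene in six yields no integrants, even with long, repeated selections. Your 18 dispensable genes would therefore contribute about three failures, and the essential gene one. Reading empty dishes as essentiality would make about three of your four calls wrong, and extra dishes will not reliably prevent that.

List each such gene in your thesis as "undetermined (no integrants recovered)". Unless a verified knockout is already available, flank its functional region with loxP sites in a line that stably expresses DiCre. Split synchronous rings between 100 nM rapamycin and DMSO for 3 hours. Check excision by PCR, check protein loss if the protein is detectable, and track parasitemia through four cycles, ideally in two clones.

Expect most of those knockouts to carry on growing, and classify them as dispensable in your cultures. Name a phospholipase as essential only if its confirmed removal stops proliferation.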